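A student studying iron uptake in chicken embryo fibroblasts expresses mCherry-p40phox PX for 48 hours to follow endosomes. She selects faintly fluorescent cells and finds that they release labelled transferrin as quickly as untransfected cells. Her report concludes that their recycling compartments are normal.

**Does her conclusion follow?**

No. PX sequesters PI3P and can mimic Vps34 inhibition, scattering the pericentriolar Rab11a compartment. Transferrin still exits on time, apparently straight from early endosomes.

**Does choosing faint cells protect her?**

Not reliably, because central transferrin accumulation can also vanish at lower expression.

**What would settle it?**

The evidence comes from mouse fibroblasts, so she must test her chicken cells. She should load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and examine confocal stacks for a transferrin-filled centrosomal cluster, comparing untransfected, mCherry-only and non-binding R57Q cells.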